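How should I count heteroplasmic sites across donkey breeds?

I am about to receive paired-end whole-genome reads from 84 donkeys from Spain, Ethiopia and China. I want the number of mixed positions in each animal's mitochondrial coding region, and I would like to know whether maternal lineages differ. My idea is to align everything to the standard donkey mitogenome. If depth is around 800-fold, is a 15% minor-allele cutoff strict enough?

What stands out is that you have one reference for a species with two deep mitochondrial clades. The standard sequence, NC_001788, belongs to Clade B. A donkey's reads give far more mixed sites against the other clade's reference than against its own, so your Clade A animals would look more heteroplasmic because of where you mapped them. High depth, strict mapping quality and a 15% cutoff do not prevent this. Moving everyone to a Clade A reference just transfers the excess to Clade B.

Give each animal a reference from its own clade:

1. Align all 84 to NC_001788 with BWA-MEM as a sorting pass.
2. Remove duplicates and quality-failed reads. Keep properly paired primary alignments with mapping quality above 30.
3. Build consensuses in ANGSD with minimum base quality 20 and minimum depth 5.
4. Make a coding-region tree and assign each donkey to a clade.
5. Remap the Clade A animals to MK982180, a Clade A mitogenome, with identical settings, and rebuild their consensuses. Clade B stays on NC_001788.
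6. On these matched alignments, count coding-region sites with a minor-base frequency of at least 0.15.

Step 5 makes the biggest difference. It greatly reduces mixed calls, largely removes the apparent gap between clades and leaves fewer missing positions.

Some individuals can still score high. If you also need reliable consensuses, one workable rule is to drop those above the boxplot upper whisker for mixed or missing sites, with separate limits if the clades differ. A lower count does not prove an animal's sample is clean, since remapping could also push contaminant reads under the cutoff.

Keep your 15% threshold, and compare Clade A counts from MK982180 with Clade B counts from NC_001788.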